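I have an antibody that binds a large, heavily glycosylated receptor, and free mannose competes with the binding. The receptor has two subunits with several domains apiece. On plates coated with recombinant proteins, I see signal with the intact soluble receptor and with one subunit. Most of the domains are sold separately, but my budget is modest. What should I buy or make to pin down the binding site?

Spend first on the catalog domains from both subunits, then make any that are missing. A domain can bind as strongly as the intact receptor even though its parent subunit, from the same host, shows nothing. Nobody knows how common this is, so let a side-by-side titration decide. Retain your antibody's isotype and include controls for each domain.

Next, verify that binding withstands denaturation and reduction but declines after PNGase F, relative to untreated and mock-treated samples. Compare receptor from GnTI-deficient cells too, confirming its smaller mass. Mannose competition does not establish an oligomannose epitope, and your antibody may still need complex glycans.

For that reason, disable all N-linked sites in a positive domain, one per construct. Score each as its area under the binding curve over the wild-type area, and pursue the low scorers.

Reserve money for rebuilding those mutations, alone and combined, in the intact soluble receptor, plus a construct without the region. Fragments can reveal contacts that the whole receptor does not need. Until then, report only isolated-domain binding and a probable glycan contact.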